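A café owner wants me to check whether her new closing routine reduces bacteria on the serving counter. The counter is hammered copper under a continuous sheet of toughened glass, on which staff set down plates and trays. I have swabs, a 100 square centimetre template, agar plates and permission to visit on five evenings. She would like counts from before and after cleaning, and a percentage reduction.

Most people would swab before and after cleaning, plate the liquid and compare. Is there any reason not to?

Copper makes me pause. When bacteria sit on the bare metal, contact plates can give 100–1,000 times more colonies than swabs, probably because injured cells recover on gel but die during rubbing and vortexing. A recovery figure from an inert surface would then be badly misleading.

But these bacteria sit on glass. They never touch the copper, so it cannot injure them. Ordinary swabbing is right, and I need neither a copper correction nor a comparison against steel.

Here is what I'll do.

1. Each evening, I'll mark several pairs of neighbouring areas and randomly assign one of each pair to be sampled before cleaning and the other afterwards. Swabbing the same patch twice would remove cells and flatter the routine.

2. I'll rub each area with a moistened swab in a consistent pattern, using a neutraliser suited to her cleaning product. An unused swab will serve as a blank.

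3. I'll vortex each swab in 2 mL of liquid, plate measured volumes with dilutions as needed, and incubate everything alike.

4. I'll calculate colony-forming units per square centimetre as colonies × dilution factor × (2 mL ÷ volume plated in mL) ÷ 100. Empty plates will be recorded as below detection, and reductions calculated from that limit will be marked "at least".

5. For each evening, I'll calculate R = mean log10(before) − mean log10(after). I'll average the five values, show their spread, and convert the average to a percentage with 100 × (1 − 10^(−R)).

Some cells will stay in the swab tip, but that loss should be similar before and after cleaning and largely cancel. I'll report the result as the reduction in swab counts on the glass.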